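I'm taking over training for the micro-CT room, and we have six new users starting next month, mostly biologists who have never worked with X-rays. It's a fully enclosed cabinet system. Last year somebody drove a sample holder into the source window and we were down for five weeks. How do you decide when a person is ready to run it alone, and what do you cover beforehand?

I sign people off when they can run their own sample from start to shutdown without prompting, usually after a demonstration and three supervised sessions. They must also explain what they'd do if something went wrong.

Beforehand, spend an hour on radiation basics, interlocks, the emergency stop and local rules, agreed with your radiation safety officer. Then teach warm-up, mounting, voltage, exposure and saving data in pairs.

Give collisions the most practice, using a dummy sample. Have them check a full rotation at a safe distance, approach in small steps while watching directly or by camera, and recheck before scanning. Include an off-centre mount in the test.

Set software travel limits if available, supervise close-up scans for another month, and make it clear that nobody gets blamed for reporting a bump.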